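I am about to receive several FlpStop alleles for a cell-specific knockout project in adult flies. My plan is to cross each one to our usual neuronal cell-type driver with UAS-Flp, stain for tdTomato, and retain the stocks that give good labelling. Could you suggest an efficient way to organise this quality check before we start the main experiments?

Screening with a single driver treats darkness as proof of a bad stock, and that can make you throw away working alleles. Gad1 and VGlut insertions leave adult Mi1 neurons entirely unlabelled, yet label many neurons under a pan-neuronal driver. ChAT and Rdl insertions label most Mi1 cells. How widely this extends is unknown, so assess each of your pairings separately.

Add an independent UAS-GFP to each cross, and score the proportion of green cells that are red in several brains. Include flies without Flp, which should have no red cells. Alleles that label most targets are ready to use.

For the rest, set up nSyb-GAL4 with UAS-Flp and stain adults 5–7 days after eclosion. Red neurons demonstrate that the allele can invert and report. Also test your driver with an allele known to label your cells. If that fails, troubleshoot the driver, Flp or staining.

Retain anything that labels with nSyb, checking inversion or gene loss directly before phenotyping dark targets. Send alleles that are dark in both crosses for PCR before you discard them.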